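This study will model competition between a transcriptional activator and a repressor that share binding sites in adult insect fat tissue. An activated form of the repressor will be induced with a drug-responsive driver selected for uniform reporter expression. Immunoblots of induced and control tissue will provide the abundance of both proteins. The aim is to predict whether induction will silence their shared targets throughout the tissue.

An immunoblot reports an average over cells, whereas competition takes place within each nucleus. Surplus repressor in one cell cannot displace activator in another. Reporter uniformity does not settle the matter, since adult fly fat body can express GFP evenly while accumulating an activated factor strongly in only a minority of nuclei.

Before fitting, we will immunostain the repressor in several animals per condition, matched to the lysates. We will identify all nuclei with DAPI, compare intensity distributions, and estimate the responding fraction, f, together with its sensitivity to threshold.

If cells shift in unison, the blot ratio B will serve as the input to a single-population model.

If they separate, we will provisionally calculate the responders' ratio as R = [B − (1 − f)r]/f, assuming comparable sizes and baselines, with r denoting the other cells' relative level. Where R conflicts with whole-cell intensity ratios, we will discard it and work from the imaging. We will then model each population separately and weight the predictions by f and 1 − f.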